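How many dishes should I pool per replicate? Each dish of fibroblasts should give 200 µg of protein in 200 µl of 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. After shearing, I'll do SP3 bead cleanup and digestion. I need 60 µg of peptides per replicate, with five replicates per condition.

Your count depends on a recovery estimate for a step that changes the protein's physical state. Estimates borrowed from the starting state can miss badly, because different interactions take over. Like charges on beads and SDS, and the customary advice to bind at pH 7 or above, might persuade you to grow several times too many cells. But ethanol probably drives unfolded protein to aggregate on the beads despite those charges.

Capture from your buffer is efficient, with under 10% of even pure albumin left unbound, so load at pH 6.0, N-ethylmaleimide included. Use 2 mg of beads and 400 µl of absolute ethanol per sample, then two 80% ethanol washes. Washing, digestion and elution can bring the final yield to about half, or 100 µg. Confirm that with a peptide assay on your first preparation, and budget one dish per replicate.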